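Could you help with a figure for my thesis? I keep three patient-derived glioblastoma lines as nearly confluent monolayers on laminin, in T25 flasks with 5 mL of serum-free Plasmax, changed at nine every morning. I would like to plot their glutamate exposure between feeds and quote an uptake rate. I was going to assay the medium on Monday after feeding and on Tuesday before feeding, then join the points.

Monolayers like yours can remove Plasmax's roughly 100 µM glutamate within about 3 hours. Provisionally, draw a pulse ending at noon, followed by 21 hours near zero. Joining your two points would exaggerate exposure, and its slope would reflect only the supply. Experience varies among labs, so check by sampling at 0, 0.5, 1, 2, 3, 6 and 24 hours alongside cell-free flasks. Fit the early linear drop, subtracting cell-free losses. Multiply that µM/hour value by 5 mL and divide by mg of protein to quote uptake in nmol/hour/mg.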